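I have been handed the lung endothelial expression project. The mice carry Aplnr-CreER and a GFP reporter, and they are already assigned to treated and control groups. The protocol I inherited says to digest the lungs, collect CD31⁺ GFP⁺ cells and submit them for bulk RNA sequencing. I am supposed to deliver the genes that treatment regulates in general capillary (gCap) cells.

A rushed gene list could mistake extra venous cells for capillary regulation. This driver also marks veins and arteries, even large ones. They hold about 4% of labeled cells in sections, which may miss small vessels, and I have no figure for sorted material. Checking Gpihbp1 won't help, as labeled venules share it. I'll therefore regard the inherited gate as enrichment and test CD157 exclusion plus Kit selection in both groups. I'll adopt them if Slc6a2, Amigo2 and Gja5 decline while Aplnr holds. Otherwise, my report will say "gCap-enriched Aplnr-lineage endothelium."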